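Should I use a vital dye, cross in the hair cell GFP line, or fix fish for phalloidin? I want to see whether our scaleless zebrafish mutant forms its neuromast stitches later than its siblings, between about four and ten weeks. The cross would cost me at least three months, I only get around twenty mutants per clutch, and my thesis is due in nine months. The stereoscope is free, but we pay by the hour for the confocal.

Use a vital dye on the free stereoscope. It lets you follow the same twenty mutants through the whole window, starting with your next fish of the right age. The cross plus ten weeks of growth would consume most of your remaining time, and phalloidin costs fish at every time point.

1. Pilot on a few spare fish with about 0.005% DASPEI in system water for 15 to 20 minutes in the dark. Rinse twice and view with a long-pass GFP filter. If labelling is weak, 4-Di-2-ASP is a good substitute.
2. Stain before anaesthetising, then use buffered tricaine at about 0.016%, keeping each session to a few minutes. Move fish in water, because nets damage neuromasts and scaleless skin may be especially vulnerable.
3. Image 12 to 15 mutants and as many siblings weekly, housing them individually under matched conditions so you can track them. If mutants aren't recognisable at four weeks, genotype by fin clip or image extra fish and identify them later.
4. Photograph the same flank region at a fixed zoom, and score the proportion of positions that have formed stitches and the neuromasts per stitch. Define a stitch beforehand, and count from coded images.
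5. Measure standard length every time, and plot stitching against both length and age. Juvenile development tracks size closely, so a slow-growing mutant can look delayed without any specific defect.

Keep a few fish of each genotype unstained until the end, to check that repeated sessions haven't affected the result. Set up a second clutch now as your replicate, and look at some fish at three weeks in case the fastest growers start early.

Save phalloidin for a handful of fish at the endpoint, or at the stage of greatest difference. A short confocal booking will then show whether unlabelled positions really lack hair bundles. The GFP cross is only worth starting if someone will continue the project and needs cellular time-lapse imaging.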